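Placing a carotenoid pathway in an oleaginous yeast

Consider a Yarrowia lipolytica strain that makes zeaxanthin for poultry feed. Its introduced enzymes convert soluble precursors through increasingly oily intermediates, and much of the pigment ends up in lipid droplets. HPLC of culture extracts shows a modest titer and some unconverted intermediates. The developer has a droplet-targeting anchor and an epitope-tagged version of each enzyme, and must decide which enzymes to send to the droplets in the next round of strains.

A droplet has limited surface, and proteins anchored there appear to compete for it. Anchoring a whole pathway can therefore yield much less than anchoring its best enzyme alone. Adding anchors cumulatively also confuses crowding with damage to individual enzymes. Begin with one anchored enzyme per strain.

1. Rank the enzymes by their substrates' preference for oil. If unsure, calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), correcting for ionization at cytosolic pH. More negative values rank higher, with no established cutoff.

2. Anchor the leader, usually the last enzyme, and leave the rest untargeted. Try it facing both inward and toward the cytosol. To make oriented anchors, remove one arm of a droplet protein's hydrophobic hairpin. Retain the hinge with its proline and positive residues, or the fusion will stay cytosolic. Use a terminus the enzyme tolerates.

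3. Try the first enzyme alone, facing the cytosol. With the parent, this makes four strains. Middle enzymes take lower priority, and facing an enzyme inward when its substrate is water-soluble can stop production. If only one anchor is available, test each enzyme singly.

4. Confirm localization by microscopy. Treat gentle lysates with proteinase K and blot them. Outward cargo should be digested and inward cargo protected, although protection is only indirect evidence of orientation.

5. Combine only fusions that raised titer alone, and compare each combination with both the best single fusion and the parent.

6. Blot each protein alone and co-anchored. Reduced abundance suggests competition, especially if enlarging droplets with oleic acid recovers some titer.

The evidence covers few pathways and does not extend to water-soluble products. Gains may be modest, and some laboratories find that combinations match or slightly exceed single fusions. Step 5 shows which outcome holds in your host.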